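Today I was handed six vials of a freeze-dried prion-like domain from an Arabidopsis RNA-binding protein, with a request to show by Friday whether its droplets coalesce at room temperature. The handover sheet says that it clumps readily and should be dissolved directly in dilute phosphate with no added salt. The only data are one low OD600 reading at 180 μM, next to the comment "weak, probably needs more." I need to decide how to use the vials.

My first impulse is to follow that comment. Dense-phase volume fraction is (C − Csat)/(Cdense − Csat), so pushing total protein further above saturation should buy more condensate. But I am being asked about coalescence, and the equation only gives an amount at equilibrium.

The low reading could mean that there is little condensate. It could equally mean that there is a great deal, trapped in droplets too small to scatter much. A sticky domain going straight from powder into buffer makes the second possibility serious, so I cannot assume that 180 μM is near Csat.

Vial one will therefore be remade at 180 μM, halved with identical buffer and watched for several minutes. If the droplets enlarge and the OD climbs, I have been handed an overshoot. Even 90 μM might be too high for fusion.

Most of my effort goes into the low end. I'll find where droplets first appear and work up by factors of two, because bigger jumps could miss a narrow window. I'll equalize the final pH, since heavier portions of powder bring more purification acid. I'll also stagger the preparations so that all are equally old when filmed. The winner will have sizable droplets and the best ratio of mergers to contacts, whatever its OD.

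I should ask whether RNA is allowed. If it is, I can try yeast RNA at 20 ng/μL with 100 μM protein and look for fusion directly, as turbidity could miss the change.

One aliquot gets thioflavin T, so I know how long the lag lasts and can film inside it. I won't label anything an aggregate without that trace and the dilution response.

I am borrowing all this from sparse observations on a tagged TDP-43 domain, with no settled mechanism. The plant protein might equilibrate freely and just make larger droplets as I add more. My series will tell me, though only for this construct, preparation, salt and pH.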